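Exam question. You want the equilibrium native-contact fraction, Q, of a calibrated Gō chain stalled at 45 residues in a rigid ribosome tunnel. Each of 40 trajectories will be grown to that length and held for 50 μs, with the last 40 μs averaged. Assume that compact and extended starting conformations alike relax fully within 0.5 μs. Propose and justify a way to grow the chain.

Model answer. Growth introduces material into a confined channel, where anything delivered faster than it can spread tends to become compressed. In a model ribosome, rapid addition can raise Q, probably because residues crowd before diffusing outward. This would matter if Q were being recorded during elongation.

To distort the present result, however, the compression would have to persist into the averaging window. The first 10 μs of the hold spans at least twenty relaxation times, even for compact starts. Extra contacts may well form during growth, but an equilibrium average does not depend on how the starting state was prepared.

Use any convenient, numerically stable schedule, such as 10 ns per residue. Hold as planned, average Q over the last 40 μs, and estimate the uncertainty across trajectories.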